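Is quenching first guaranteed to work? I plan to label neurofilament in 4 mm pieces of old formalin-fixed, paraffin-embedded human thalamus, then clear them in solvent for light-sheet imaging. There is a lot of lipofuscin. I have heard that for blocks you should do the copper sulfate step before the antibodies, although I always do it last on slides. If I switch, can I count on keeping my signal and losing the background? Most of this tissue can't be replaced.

No, it isn't guaranteed, because labs get differing results, but it is the right default. In thick archival human tissue processed for solvent clearing, copper after immunolabeling suppresses the specific signal. Copper beforehand preserves it and gets rid of most of the autofluorescence, though you should expect a little to remain.

Do it after bleaching and rinsing. Use 10 mM copper sulfate in 50 mM ammonium acetate (pH 5), three hours, room temperature, dark, 50 rpm. Wash it out properly with PBS, for one hour, another hour and then overnight, and move on to your staining. You don't need to repeat it later, as the benefit survives labeling and clearing. Your working slide protocol can stay as it is.

Before risking the good material, split a scrap three ways for copper first, copper last and no copper. Keep the microscope settings constant and look at axons and pigment both near the surface and in the middle. You will most likely see the best contrast with copper first, and that is your cue to treat the remaining thalamus the same way.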